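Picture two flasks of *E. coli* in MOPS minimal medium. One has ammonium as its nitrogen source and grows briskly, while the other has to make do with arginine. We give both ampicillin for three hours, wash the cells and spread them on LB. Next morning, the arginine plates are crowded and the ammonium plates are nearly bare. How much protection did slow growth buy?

You can't tell yet, because each colony had to survive both the drug and the move to rich agar. That move can finish off a cell with a weakened wall. Your fast culture might hold fifty survivors for every colony, while your slow culture shows you nearly all of them. Don't use fifty as a correction, though. It rests on very little evidence.

Instead, let the cells recover where they grew. Wash away the drug, restore the volume, and dilute ammonium cells in ammonium medium and arginine cells in arginine medium. Make at least three tenfold series, going until no cells remain, and use more for a precise answer. Keep them at the growth temperature, protected from drying, until no new wells turn cloudy. At five hours per doubling, that's about six days.

A most probable number table turns those cloudy wells into a count. Divide by the matching count from before treatment, and you have survival. Finally, plate the same suspensions and compare the methods flask by flask. Agreement for arginine tells you nothing about ammonium.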